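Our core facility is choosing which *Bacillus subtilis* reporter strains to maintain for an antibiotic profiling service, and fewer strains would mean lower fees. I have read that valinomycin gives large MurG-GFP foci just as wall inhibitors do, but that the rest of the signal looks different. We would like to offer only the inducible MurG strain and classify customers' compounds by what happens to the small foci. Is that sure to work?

No, although the scheme deserves a trial. Valinomycin, vancomycin and nisin all produce large foci. Small ones survive with valinomycin and vanish with vancomycin, while nisin sends MurG into the cytosol. Those patterns hold for exponential cells in Mueller-Hinton broth at 30°C, but your customers' compounds may not sort so neatly. Even valinomycin's small foci dwindle as treatment continues.

To find out, image the three drugs at 10 and 30 minutes, giving valinomycin 300 mM KCl and its own untreated control. Have someone score coded images for persisting small foci, lost small foci or cytosolic signal. Add CCCP to learn whether a second depolarizer resembles valinomycin. If the patterns separate, use them as supporting evidence.

The wall synthesis verdict should come from overlaying two GFP-MreB images taken 30 seconds apart, counting only unclustered protein on the membrane. Vancomycin and nisin stop its movement, and valinomycin does not. For depolarization, pair GFP-MinD with DiSC3(5), since some non-depolarizing drugs also disturb MinD. Budget for the MreB and MinD strains alongside MurG.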